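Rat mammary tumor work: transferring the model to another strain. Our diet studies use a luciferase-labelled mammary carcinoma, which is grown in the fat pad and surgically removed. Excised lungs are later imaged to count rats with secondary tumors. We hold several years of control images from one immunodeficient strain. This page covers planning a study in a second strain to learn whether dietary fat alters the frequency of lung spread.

1. Plan to count affected rats by histology. The old imaging rate combines incidence with detectability, and a host with smaller deposits may give dark lungs despite frequent spread. Larger groups cannot compensate.
2. Pilot about ten control rats, preferably beside the former strain. The concern comes from limited mouse sarcoma evidence, with inconsistent findings elsewhere, so it needs checking in rats.
3. Excise primaries at one fixed volume. Taking longer to reach it warns that lung lesions may be smaller.
4. Image, fix and step-section every lung, because normal appearance does not exclude micrometastases. Log incidence, lesion count and size separately from hematoxylin and eosin slides.
5. Cut additional levels from negative lungs. New foci mean that the spacing must be closer.
6. Divide the number positive by both methods by the number positive on slides. Rely on imaging only if this sensitivity is high.
7. Calculate rats per diet as n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)², where a and b are the anticipated histological incidences and m is their mean. This provides 80% power at two-sided 5% significance.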